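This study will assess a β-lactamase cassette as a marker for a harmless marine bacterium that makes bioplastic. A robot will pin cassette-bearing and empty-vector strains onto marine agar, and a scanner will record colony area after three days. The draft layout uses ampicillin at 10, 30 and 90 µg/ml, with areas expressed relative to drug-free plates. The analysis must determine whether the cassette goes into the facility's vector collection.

The unit of analysis will be the combination of gene, drug and medium. However precisely colonies are measured, failure on ampicillin agar cannot exclude protection elsewhere. We will therefore add carbenicillin arrays and microplate broth cultures with each drug, titrating all four independently. For each, we will report the lowest dose abolishing control growth and the highest permitting carrier growth. Where both strains stop together, we will subdivide the preceding interval, because usable windows can span less than twofold. The cassette will not be rejected while any combination remains untested.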